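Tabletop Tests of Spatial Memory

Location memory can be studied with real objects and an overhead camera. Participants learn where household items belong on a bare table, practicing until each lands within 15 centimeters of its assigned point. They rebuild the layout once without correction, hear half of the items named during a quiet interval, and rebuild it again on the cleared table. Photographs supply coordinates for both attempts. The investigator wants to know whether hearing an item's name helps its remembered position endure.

People trained to a loose standard tend to repeat their own mistakes, in direction as well as size. A later placement therefore usually lies nearer the earlier one than the assigned point. Since a spoken name supplies no position, it presumably reactivates this personal layout, and preservation should be judged against that layout.

Consider a cup placed 12 centimeters beyond its point, which later shifts 5 centimeters to the left. It is now 13 centimeters off, an apparent loss of only 1. Change scores and baseline covariates share this blindness, because both use lengths stripped of direction.

The analysis has five stages.

1. Screen the first attempt. Items with errors more than two standard deviations above the participant's average are likely guesses and should be set aside. Equate the remaining named and unnamed items for initial error.

2. Score the second attempt twice. Drift is its distance from the first placement, and error is its distance from the assigned point, each calculated as sqrt(Δx² + Δy²). Designate drift beforehand as the main index of stability.

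3. Verify the premise on all items together. Unless most participants average less drift than error, their initial deviations may be largely noise, and error should take precedence. This decision precedes any comparison of conditions.

4. Obtain each participant's mean drift for unnamed items minus that for named items. Test these values against zero, reading a positive result as stabilization.

5. Separate recall from guessing. Fit a two-dimensional Gaussian mixed with a uniform density of 1/table area, pooling participants when items are few. Placements more probably belonging to the Gaussian are classed as recalled. Compare recall rates across conditions, using each reference point in turn as the center.

Both scores should always be presented, since a well-preserved layout can be inaccurate. The persistence of personal offsets is well established, whereas the statistical advantage of drift rests on limited evidence. Tighter training brings the scores closer together. Error is preferable when correctness itself matters or the true layout is shown again between attempts.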